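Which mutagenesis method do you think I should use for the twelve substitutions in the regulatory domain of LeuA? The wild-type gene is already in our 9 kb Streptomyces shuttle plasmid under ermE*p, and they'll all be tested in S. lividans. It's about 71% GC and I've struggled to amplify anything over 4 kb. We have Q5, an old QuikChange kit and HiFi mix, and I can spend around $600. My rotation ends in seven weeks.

I'd use HiFi assembly to put short mutant fragments into a restriction-cut backbone. That avoids amplifying 9 kb of GC-rich DNA, which both QuikChange and whole-plasmid Q5 mutagenesis require. I'm assuming you want twelve separate variants.

Find unique sites flanking the regulatory domain, or the whole gene if necessary, then digest a few micrograms and gel-purify one batch of backbone. For each variant, amplify two pieces that meet at the mutation, with 20 to 25 bp overlaps to each other and the vector. That takes 24 mutagenic primers and two shared outer ones, roughly $200 to $250. Keep pieces above about 200 bp where you can.

Run Q5 with its GC enhancer, about 1 ng template, 98°C denaturation and 25 cycles, trying an annealing gradient on one pair first. Treat with DpnI, clean up, and assemble 50 to 100 ng backbone with a twofold molar excess of each piece at 50°C for an hour. Include a backbone-only control to reveal wild-type background, and a wild-type assembly as a positive control. Whole-plasmid sequencing of one clone each costs around $180, leaving money for second picks.

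Synthetic fragments are a good alternative if the sites are within about 500 bp, and the best choice if all twelve changes belong in one gene, but check that the vendor accepts the GC content. If an assembly keeps failing, fuse its two pieces by overlap PCR and ligate. If there are no convenient internal sites, use those that the gene was cloned with.

If the wild type clones but a variant still gives no intact clones, feedback-resistant LeuA may be burdening E. coli, though ermE*p is usually weak there. In that case, try transforming a scaled-up ligation directly into S. lividans protoplasts, then amplify and sequence the promoter and insert from those colonies.

Allow two weeks for cloning, two to three for transfer and sporulation, and the rest for assays. S. lividans is the slow part, so start spore stocks now and rehearse the transfer with wild-type and empty plasmids, which you need as controls anyway. It accepts methylated DNA, so you can skip passage through a nonmethylating strain.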